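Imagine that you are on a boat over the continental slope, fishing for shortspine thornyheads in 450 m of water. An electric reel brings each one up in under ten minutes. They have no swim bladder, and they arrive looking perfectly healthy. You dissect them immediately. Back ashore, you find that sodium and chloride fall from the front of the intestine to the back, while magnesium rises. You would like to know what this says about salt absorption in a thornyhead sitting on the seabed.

The speed of that reel is what should catch your eye. Being towed at roughly a metre per second probably pushes seawater into a fish's gut, with or without a swim bladder. Seawater has more NaCl and less magnesium than intestinal fluid. Add it at the front, and you get your gradient without any absorption. Quick dissection cannot undo something that happened on the way up.

So dissect only a comparison group aboard, and put most of the catch straight into aerated seawater at seabed temperature. Nobody knows the shortest adequate recovery, so sample at intervals, say from nine days to seven weeks, and look for a plateau. Allow at least four final days without food or handling. Collect blood and separate gut segments identically in both groups, then test group, segment and their interaction, with fish as a random effect.

At rest, gut and plasma osmolality should almost agree. An anterior excess around 100 mOsm/kg, with high sodium and low magnesium, points to seawater. Take your resting estimates from the recovered fish, remembering that a real pressure effect remains possible.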